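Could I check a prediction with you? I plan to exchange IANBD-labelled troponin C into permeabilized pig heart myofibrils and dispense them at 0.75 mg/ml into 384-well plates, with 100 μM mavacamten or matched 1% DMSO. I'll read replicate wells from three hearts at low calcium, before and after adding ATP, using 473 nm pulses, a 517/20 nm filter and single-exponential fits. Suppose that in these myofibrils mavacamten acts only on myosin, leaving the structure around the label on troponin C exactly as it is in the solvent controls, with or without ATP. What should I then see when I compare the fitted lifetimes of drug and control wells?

You should see the same fitted lifetime in drug and control wells, within replicate scatter, both before and after ATP. The lifetime of IANBD depends on its immediate surroundings, and you've stipulated that mavacamten leaves those unchanged.

Could the compound add light of its own, though? At 100 μM it far outnumbers the label, and a second decay mixed into a single-exponential fit would shift the result without any structural change. But it would have to absorb at 473 nm and emit near 517 nm. Mavacamten has only a phenyl ring and a pyrimidinedione, which aren't conjugated with each other and absorb in the ultraviolet. It has no chromophore to excite with blue light or to absorb the probe's emission, so I'd let that go.

The DMSO is matched, so any solvent effect is shared. Adding ATP may move the lifetime as rigor bridges release, and baselines may differ between hearts, but within each heart and nucleotide condition the drug-minus-control difference should be about zero.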